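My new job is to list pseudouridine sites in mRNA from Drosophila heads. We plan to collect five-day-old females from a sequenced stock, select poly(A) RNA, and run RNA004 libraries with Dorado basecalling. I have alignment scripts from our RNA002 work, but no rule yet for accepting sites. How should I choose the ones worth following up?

The tempting move is to carry a familiar error signature across a change of platform. Yet developers work to remove errors, and any information those errors carried can go with them.

For me, that means the U-to-C miscall, which can be nearly absent at real pseudouridines on RNA004. I suspect that requiring it would throw away good fly sites. Reports from other labs conflict, so I'll check by sequencing a few fly contexts as modified and unmodified oligonucleotides.

My rule will ignore low mismatch and leave C calls uncounted, as they could be variants or misalignments. I'll mask the stock's variants and require 20 classified reads agreeing with the reference. The score will be Dorado occupancy minus the same 9-mer's false-positive rate in unmodified in vitro transcripts, analysed identically. Anything reaching 20% goes on the list, with high confidence reserved for sites that chemical mapping or another independent method supports.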